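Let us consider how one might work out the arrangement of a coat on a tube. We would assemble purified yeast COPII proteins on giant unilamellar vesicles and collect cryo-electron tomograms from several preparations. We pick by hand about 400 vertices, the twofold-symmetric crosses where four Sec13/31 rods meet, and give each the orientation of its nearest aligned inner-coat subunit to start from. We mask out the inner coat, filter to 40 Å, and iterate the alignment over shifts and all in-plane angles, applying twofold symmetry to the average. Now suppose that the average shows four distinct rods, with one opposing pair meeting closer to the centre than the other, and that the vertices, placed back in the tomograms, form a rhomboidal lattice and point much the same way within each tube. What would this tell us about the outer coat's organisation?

We should first ask whether the shared direction could simply be inherited from our starting angles. A vertex looks roughly like a cross, so if half were really turned by 90° and stayed trapped near their initial orientations, we might wrongly call them parallel. However, we search all in-plane angles, so each vertex is free to turn, and we mask out the inner coat so that its lattice cannot hold the alignment in place.

The average gives us a further check. Mixing similar numbers of vertices at right angles would blur the two pairs of rods together and make the cross look nearly fourfold symmetric. Instead, we see four distinct rods, with one pair meeting closer to the centre. Twofold symmetry makes opposite rods equivalent, but cannot impose that difference between the pairs. We could miss an occasional misassigned vertex, but substantial mixing does not fit the result. The rhomboidal pattern also comes from positions picked in the tomograms, which the starting angles did not determine.

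We therefore conclude that Sec13/31 forms an ordered, rhomboidal outer lattice on these tubes. Four rods meet at each twofold vertex, one opposing pair approaching the centre more closely than the other, and the vertices lie predominantly in the same orientation within each tube.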